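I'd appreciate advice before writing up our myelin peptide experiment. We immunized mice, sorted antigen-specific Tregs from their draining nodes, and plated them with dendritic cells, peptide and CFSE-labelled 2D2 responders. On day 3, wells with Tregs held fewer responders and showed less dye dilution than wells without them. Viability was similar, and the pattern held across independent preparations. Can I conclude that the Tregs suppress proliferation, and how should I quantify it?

Yes, you can take the result at face value. I would hesitate if the responders had divided inside a mouse and you had sampled only its draining node. There, divided cells move on to other organs, and Tregs seem to hold some back, which can reverse an early comparison. Your nodes only supplied the Tregs. All the measured division happened on a plate, where every daughter cell stayed available for counting.

Go ahead with the ordinary analysis. Select live responders, making sure that unlabelled Tregs have not slipped into the CFSE-low gate. Fit the generations, and divide the number of cells in generation i by 2ⁱ to obtain their precursors. Total cells divided by total precursors gives the expansion index.

Average the technical replicates, then compare indices with and without Tregs, paired by independent preparation. Show the absolute counts, viability and representative histograms alongside. Fewer cells and fewer divisions with comparable survival support the statement that these Tregs suppress proliferation in vitro. Your day 3 endpoint is sufficient for that claim.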